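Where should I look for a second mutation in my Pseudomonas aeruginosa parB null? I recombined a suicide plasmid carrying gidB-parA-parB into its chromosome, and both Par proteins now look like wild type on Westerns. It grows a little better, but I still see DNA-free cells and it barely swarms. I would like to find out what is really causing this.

A single crossover leaves vector and duplicated sequence at the locus, and such strains can stay defective in segregation and motility despite normal Westerns. Subtle imbalance may explain it, though the evidence is sparse and the mechanism unknown. Your result therefore doesn't establish a second mutation.

Finish the exchange first. Select plasmid excision, rebuilding with sacB if necessary, and verify by PCR and sequencing that a single, vector-free wild-type locus remains. Retest alongside parent, null and integrant. Recovery implicates the parB region. Search elsewhere if that verified revertant is still defective.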